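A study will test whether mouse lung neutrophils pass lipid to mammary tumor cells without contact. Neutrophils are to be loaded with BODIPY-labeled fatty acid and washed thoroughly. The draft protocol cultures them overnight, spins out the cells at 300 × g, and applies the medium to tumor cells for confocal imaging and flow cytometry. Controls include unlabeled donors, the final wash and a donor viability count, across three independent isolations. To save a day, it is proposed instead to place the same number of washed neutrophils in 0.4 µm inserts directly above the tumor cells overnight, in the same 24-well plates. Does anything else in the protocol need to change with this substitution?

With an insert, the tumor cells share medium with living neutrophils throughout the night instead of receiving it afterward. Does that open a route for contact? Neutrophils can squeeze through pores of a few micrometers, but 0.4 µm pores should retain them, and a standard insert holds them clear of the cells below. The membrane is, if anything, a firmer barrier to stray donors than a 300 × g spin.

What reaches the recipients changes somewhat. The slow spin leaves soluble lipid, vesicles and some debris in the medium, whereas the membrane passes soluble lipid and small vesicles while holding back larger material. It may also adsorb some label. Could the material held back be the very thing the study is looking for? The carrier is unknown. Fatty acid on albumin and small exosomes would fit through, but microvesicles can approach a micrometer across, and released lipid droplets can also exceed the pores. Any of these could deliver lipid without the cells touching, and the original spin would leave much of that material in the medium.

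A positive result under the insert would therefore answer the question, while a negative one could mean either no transfer or a carrier too large to cross. The final wash, unlabeled donors and viability count cannot distinguish those outcomes, and three isolations would repeat the same exclusion. Large carriers may turn out to be unimportant, but the design cannot assume so.

Keep the conditioned-medium arm alongside the inserts, even though it costs the day. Culture the same number of donors overnight, spin at 300 × g and apply the supernatant unfiltered, including any floating lipid, after checking under the microscope that no neutrophils remain. If only that arm gives signal, contact is still unnecessary, and a large carrier becomes a possibility to investigate.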